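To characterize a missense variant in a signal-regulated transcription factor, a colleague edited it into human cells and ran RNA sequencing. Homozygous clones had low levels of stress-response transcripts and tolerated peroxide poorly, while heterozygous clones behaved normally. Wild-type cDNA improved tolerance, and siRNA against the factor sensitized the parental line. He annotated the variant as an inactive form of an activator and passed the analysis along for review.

This annotation could reverse both the variant's class and the factor's default activity. A protein locked in repression can be recessive and rescuable, and either repression or absence can impair survival. He should apply the siRNA to the homozygous clones, alongside parental cells and nontargeting controls, and confirm depletion. If target transcripts rise, the variant was actively suppressing them. Tolerance should recover only toward knockout levels. To establish the normal role, he should profile knockouts and parental cells with and without peroxide. The variant should remain unclassified meanwhile.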